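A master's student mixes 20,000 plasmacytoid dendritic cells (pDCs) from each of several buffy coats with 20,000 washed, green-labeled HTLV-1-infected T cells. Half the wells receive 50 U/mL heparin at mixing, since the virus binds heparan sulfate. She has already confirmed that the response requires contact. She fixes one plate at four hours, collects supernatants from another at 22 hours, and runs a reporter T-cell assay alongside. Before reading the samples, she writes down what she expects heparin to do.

**1. What should she predict, and why?**

She should predict more conjugates and more interferon, with no detectable change in transmission. Expecting inhibition assumes freely accessible virions, but hers sit in an intact surface matrix. That matrix probably shields them, while heparin's long, charged chains may fasten it to pDCs.

**2. How should she test for an adhesion effect?**

She should stain the fixed cells for CD123, collect about 8,000 imaging flow events and inspect the pairs. She then divides conjugates by the sum of conjugates, single pDCs and single infected cells, comparing this fraction and interferon within donors. If both rise while heparin leaves the response to a soluble TLR7 agonist unchanged, adhesion is supported. The envelope's receptor-binding domain provides a control for inhibition.

**3. Would higher interferon mean that more virus was transmitted?**

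No. Sensing and transmission can diverge, so only her reporter assay answers that question. Support for the heparin effect is also limited and its mechanism is inferred, so she should titrate the dose to find its size in her line.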